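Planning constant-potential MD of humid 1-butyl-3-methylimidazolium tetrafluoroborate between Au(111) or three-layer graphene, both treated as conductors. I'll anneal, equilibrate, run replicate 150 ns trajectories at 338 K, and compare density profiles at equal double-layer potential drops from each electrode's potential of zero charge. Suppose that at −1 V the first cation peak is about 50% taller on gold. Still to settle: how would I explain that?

Let's follow a cation from the bulk into that peak. It is drawn in by electrode charge, competes with anions and water for space, settles into an orientation, and is finally counted in a thin bin.

At the first step, equal potential need not mean equal charge, so could gold simply be more negative? With a rough capacitance of 5 µF/cm², 1 V gives about 0.3 electrons per nm², against roughly 1.5–2 cations per nm² in a contact layer. Even 30% more capacitance adds only about 0.1 per nm², whereas 50% more cations requires nearly one. Both electrodes are modelled as conductors, so graphene's quantum capacitance is absent, and we have already aligned their potentials of zero charge. Charge differences should therefore be secondary.

At the surface, gold normally has the stronger dispersion attraction in these force fields, holding imidazolium rings flat and within a narrow range of distances. Water can take some sites, but at modest humidity it is unlikely to dominate the difference.

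When we bin the positions, height can mislead us about amount. The same population confined to two-thirds of the width gives a peak 50% taller, and that much sharpening is quite plausible.

So we would explain the result as stronger nonelectrostatic adsorption on gold, producing a tighter, flatter cation layer within this model. We should integrate to the first minimum and compare ring orientations to separate sharpening from extra coverage, since the height alone does not establish 50% more cations.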